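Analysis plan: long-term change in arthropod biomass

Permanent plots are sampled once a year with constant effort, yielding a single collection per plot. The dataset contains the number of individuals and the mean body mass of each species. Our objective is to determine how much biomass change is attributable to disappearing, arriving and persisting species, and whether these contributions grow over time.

Each collection's individuals will be randomly divided into halves A and B. Partitions between the halves, in both directions, will supply the zero-year observations. Between-year partitions will reuse those halves (A–A and B–B), keeping effort comparable. Each component will be regressed on the interval, including zero, and interpreted by its departure from that point.

We will not permute individuals between years, since retaining annual totals builds real decline into the null expectation. Evidence that halves behave like field replicates is limited, so we will compare them with any duplicate collections that become available.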